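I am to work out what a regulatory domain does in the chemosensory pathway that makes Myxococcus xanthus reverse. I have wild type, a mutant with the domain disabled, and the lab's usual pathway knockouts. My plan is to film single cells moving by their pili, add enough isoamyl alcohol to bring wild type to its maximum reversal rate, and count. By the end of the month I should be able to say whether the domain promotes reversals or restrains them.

I should run the mutant, wild type and a pathway null at four doses before assigning any role. Those are zero and about a quarter, half and all of the dose that saturates wild type.

A low count at one dose cannot tell me whether signal is too low or too high. With the inhibitory receiver domain of FrzE disabled, cells on carboxymethylcellulose reverse more than wild type at low stimulus but stop at high stimulus. Tested only at saturation, that brake looks like a required activator. My domain may behave differently, but three extra doses are cheap.

In every condition I will confirm that the cells still move. I also need to exclude stick-slip movements, which mimic reversals. One workable way is to image every 15 seconds, follow each cell for at least 10 minutes, and count a direction change only when FrzS-YFP switches poles. That could miss very fast or incomplete switches.

Then I will plot rate against dose, with the null showing what no pathway output looks like. I will build more strains only if something suggests that the mutant starts above wild type and drops below it. In that case, a hyperactive receptor would test strong drive without alcohol, though at just one level. To restore switching, I would first try deleting a nonessential positive regulator and repeating the series. Rescue would fit excess signaling without proving it.

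If the mutant exceeds wild type and never falls below it, I will call the domain an ordinary inhibitor over that range. If it stays low or rises to a lower level, I will favor a positive role, unless basal signaling is already high, in which case I will reduce that and retest. If it starts high and collapses, I will report the whole curve and will not call the domain a required activator.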